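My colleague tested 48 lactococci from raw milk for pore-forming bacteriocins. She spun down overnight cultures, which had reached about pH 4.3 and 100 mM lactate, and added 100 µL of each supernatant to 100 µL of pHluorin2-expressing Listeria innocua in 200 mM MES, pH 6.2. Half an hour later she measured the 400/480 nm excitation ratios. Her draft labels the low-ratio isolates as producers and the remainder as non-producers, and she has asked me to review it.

The supernatants were still at pH 4.3 when they met the cells. With that much lactate, even 200 mM MES may not stop the fluorescence from fading and losing its two peaks. Dividing two readings from such a spectrum says nothing reliable about membranes, so her non-producers are as uncertain as her producers.

I recommend repeating the plate with supernatants titrated to pH 6.2 with NaOH. She should include sterile medium, 10 µg/mL nisin, and neutralized supernatants from a known producer and non-producer. After 30 minutes, she should collect emission at 520 nm under 400, 440 and 480 nm excitation.

A well counts only if its middle reading is lower than the mean of the outer two. Cells permeabilized at pH 6.2 keep both peaks, so real damage passes this test. Any well that fails needs its pH checked and the assay repeated before she interprets F400/F480.

How often spectra collapse is unknown. Scanning her known producer's sample with and without neutralization would show whether it happens in her setup.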